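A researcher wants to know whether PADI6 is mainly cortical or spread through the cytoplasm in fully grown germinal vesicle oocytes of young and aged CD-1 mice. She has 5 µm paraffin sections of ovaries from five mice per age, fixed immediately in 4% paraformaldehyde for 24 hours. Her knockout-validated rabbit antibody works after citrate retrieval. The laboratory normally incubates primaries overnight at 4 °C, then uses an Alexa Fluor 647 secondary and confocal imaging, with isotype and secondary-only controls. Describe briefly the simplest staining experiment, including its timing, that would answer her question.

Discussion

The task is to distinguish a peripheral band from signal throughout a cell roughly 75 µm across, so begin by considering whether the preparation could create either pattern artificially.

In an intact oocyte, an abundant antigen can capture incoming antibody near the surface and produce a bright rim around an unstained centre. Here, however, the microtome has opened the cell. Cortex and centre lie equally exposed on the cut face, with only 5 µm to penetrate, so an overnight incubation is ample. Uneven fixation is also an unlikely source of a rim, because mouse ovaries are small and these were fixed immediately for a full day.

Geometry could mislead in the opposite direction, since a grazing section contains mostly cortex and would look uniformly stained. Choosing large profiles that pass through the germinal vesicle removes that ambiguity and confirms the stage. Finally, aged ovaries contain autofluorescent pigment, and the zona can bind antibodies nonspecifically. The pigment is mainly stromal and weaker in far red, while the existing controls would reveal either background. Knockout validation already supports the antibody's specificity.

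The laboratory's normal procedure is therefore sufficient. On the first afternoon, dewax and rehydrate sections from all ten mice together, perform the established citrate retrieval, cool, and block for an hour. Apply the primary at its working dilution overnight, about 16 hours, at 4 °C, alongside the usual isotype and secondary-only slides. Next morning, wash three times for five minutes, apply the Alexa Fluor 647 secondary with DAPI for an hour at room temperature, wash again and mount.

Using identical, unsaturated confocal settings, image several fully grown oocytes per mouse in healthy antral follicles. Divide mean intensity in the outer few microns by that in the inner cytoplasm, excluding the nucleus, and compare ages using one average per mouse. Ratios near one indicate a spread distribution, and ratios well above one indicate cortical enrichment. This two-day stain is very likely to answer her question.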